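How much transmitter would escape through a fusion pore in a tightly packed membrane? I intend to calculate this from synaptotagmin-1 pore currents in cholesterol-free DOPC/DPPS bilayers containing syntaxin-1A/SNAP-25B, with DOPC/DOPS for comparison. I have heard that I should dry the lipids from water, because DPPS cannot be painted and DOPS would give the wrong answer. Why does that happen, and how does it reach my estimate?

At fixed pore size and gradient, release equals flux times open time. Open time depends on synaptotagmin-1 stabilizing the pore, which DOPS allows and tightly packed DPPS largely prevents without cholesterol. Substituting DOPS therefore inflates your estimate.

Painting requires dissolved lipid, and DPPS does not dissolve in decane. That is bench experience, unquantified; its saturated chains probably stick together too well.

So vacuum-dry aqueous lipid plus t-SNARE liposomes over the aperture for 60 minutes, rehydrate, unplug, and reseal with plain decane. Calculate release from DPPS and DOPS bilayers both made this way.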